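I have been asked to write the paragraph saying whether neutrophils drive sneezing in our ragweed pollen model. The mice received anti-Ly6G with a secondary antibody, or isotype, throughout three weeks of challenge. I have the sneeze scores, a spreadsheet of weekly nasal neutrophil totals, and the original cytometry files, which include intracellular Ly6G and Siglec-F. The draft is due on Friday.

Writing from those totals, I could dismiss cells we never removed. Prolonged treatment may keep nasal Siglec-F+ neutrophils down while Siglec-F− neutrophils persist. That finding varies between labs, so I need to check our files.

I'll split the CD11b+ intracellular-Ly6G+ cells by Siglec-F and report each subset's weekly loss as 100 × (1 − mean treated count / mean time-matched control count), with confidence intervals. If sneezing is unchanged, any surviving subset remains a candidate. If it eased, the depleted subset is implicated, though not necessarily alone, since the antibody targets both.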